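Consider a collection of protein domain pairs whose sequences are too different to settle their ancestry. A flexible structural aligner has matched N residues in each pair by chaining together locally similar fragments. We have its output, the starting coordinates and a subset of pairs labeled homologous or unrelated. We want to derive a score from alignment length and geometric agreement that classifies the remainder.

The natural first choice is the RMSD left after bending. To see its weakness, consider how it arises. For matched Cα positions xᵢ and yᵢ, each fragment k receives its own rotation and translation:

N·RMSD²(bent) = Σₖ min Σᵢ∈ₖ ‖xᵢ − Rₖyᵢ − tₖ‖².

Forcing all fragments to share one motion cannot lower this minimum, so

RMSD²(rigid) = RMSD²(bent) + D, with D ≥ 0.

Here D measures disagreement in how the fragments are arranged. Homologs tend to inherit both pieces and arrangement, giving modest D. Unrelated domains also have similar pieces, but often arrange them differently, giving large D. Bending therefore erases a term that distinguishes the classes. Limits and penalties reduce the number of bends, yet each accepted bend still erases some of it.

It follows that we should keep the matches and abandon the fragment motions. Prefer matches from before any final extension under a rigid distance cutoff, which would shift both N and RMSD. Center their original coordinates as aᵢ = xᵢ − x̄ and bᵢ = yᵢ − ȳ. Minimizing Σ‖aᵢ − Rbᵢ‖² then means maximizing tr(RH), where H = Σ bᵢaᵢᵀ. The singular value decomposition H = USVᵀ yields

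R = V diag(1, 1, det(VUᵀ)) Uᵀ,

RMSD(rigid) = √(Σ‖aᵢ − Rbᵢ‖²/N).

Retain every residual, or part of D is lost again, and verify that D is nonnegative.

Because agreement over more residues is more persuasive, define s = RMSD(rigid) − mN, with low values indicating homology. Train m and the threshold for maximal rejection of negatives at the required sensitivity. If random unrelated scores are approximately normal with mean μ and standard deviation σ, then p = Φ((s − μ)/σ).

This argument does not give the size of the improvement. Measure it through both versions' true negative rates at equal sensitivity on held-out superfamilies, treating hard decoys and random pairs separately. Hinged homologs can also have large D and may need scoring domain by domain, while separation from unrelated proteins of the same fold remains unestablished.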